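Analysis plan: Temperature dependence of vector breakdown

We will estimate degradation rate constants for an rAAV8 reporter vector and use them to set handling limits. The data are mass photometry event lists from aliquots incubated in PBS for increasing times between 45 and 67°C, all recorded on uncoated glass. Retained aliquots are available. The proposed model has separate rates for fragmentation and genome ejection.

Broad counts below 2 MDa can mostly reflect capsid unbinding, which heating above roughly 60°C suppresses. Rates fitted to them could therefore describe adhesion, even after subtracting blanks or unheated controls.

For each aliquot, we will calculate U = unbinding/(binding + unbinding) in mirrored capsid windows and flag low-mass spreads that track U on both sides of zero. Only fragments confirmed by sedimentation velocity and DNA confirmed by nuclease will enter the model. Ejection rates will require an internal standard or verified empty-free material, because selective loss of full capsids also raises the empty fraction.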